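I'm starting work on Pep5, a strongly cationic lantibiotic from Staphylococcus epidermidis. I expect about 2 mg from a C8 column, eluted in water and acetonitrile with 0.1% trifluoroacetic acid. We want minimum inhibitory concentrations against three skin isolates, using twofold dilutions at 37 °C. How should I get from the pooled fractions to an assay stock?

The choice turns on having a molecule with many charges in a solvent with an ionic additive. Evaporation takes away the free additive, but each charge keeps a counterion. The purification therefore decides which salt you test, and two salts of one compound need not perform alike.

Simply dried, your Pep5 will be a trifluoroacetate. With epilancin 15X, another cationic lantibiotic, that salt substantially understates potency, even when there is too little trifluoroacetate to trouble the bacteria. Nobody knows why, so for Pep5 this is only a suspicion, but your isolates could appear less susceptible than they are.

Dilute the fractions with water, lyophilize them, and set a little solid aside. Dissolve the rest in 2 mM HCl, freeze it and lyophilize overnight, then do that at least twice more. Avoid much stronger acid, which can damage dehydroamino acids. Make your water stock only after the final round, and determine its concentration then. Test it beside the reserved material at matched molarity, with replicates. A consistent difference beyond one twofold dilution would show that the exchange matters for Pep5.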